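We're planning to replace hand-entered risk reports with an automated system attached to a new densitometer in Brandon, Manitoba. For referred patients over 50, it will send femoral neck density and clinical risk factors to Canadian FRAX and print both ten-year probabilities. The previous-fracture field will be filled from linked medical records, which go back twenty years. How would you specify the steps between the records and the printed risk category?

Keep each fracture's date and site, and add a step after FRAX. Automated or typed, its scores run low for Manitoba referrals with old clinical vertebral or multiple fractures, so printing them directly can leave people wrongly below a high-risk threshold.

1. Count distinct, clinically diagnosed, low-trauma fractures, omitting the skull, cervical spine, hands, ankles and feet.
2. Send anyone with a fracture in the last two years to a clinician for separate assessment.
3. Calculate FRAX with neck density and previous fracture included.
4. If there is a clinical vertebral fracture or the count is at least two, multiply major osteoporotic probability by 1.3. When both apply, start with a single 1.3 and check that group's calibration.
5. If the count is at least two, multiply hip probability by 1.7.

Give hip fracture no factor of its own, but flag it and vertebral fracture, since guidelines often treat either as high risk regardless of score. Print the original and adjusted probabilities, and have the software compare the adjusted ones with your thresholds.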